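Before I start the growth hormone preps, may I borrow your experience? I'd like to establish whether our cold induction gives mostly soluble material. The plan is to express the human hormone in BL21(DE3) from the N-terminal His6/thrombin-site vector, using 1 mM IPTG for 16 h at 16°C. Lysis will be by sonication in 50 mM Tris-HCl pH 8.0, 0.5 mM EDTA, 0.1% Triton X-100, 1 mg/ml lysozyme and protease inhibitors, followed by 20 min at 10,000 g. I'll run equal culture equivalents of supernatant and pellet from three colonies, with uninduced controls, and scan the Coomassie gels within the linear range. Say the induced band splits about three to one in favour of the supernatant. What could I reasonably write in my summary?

I'll start with what the scan detects, which is dye bound to any protein near 24 kDa, the approximate size of the tagged hormone. Could something else supply that band? The added lysozyme is abundant but runs near 14 kDa, and comigrating host proteins will show in the uninduced lanes. Since the same polypeptide is compared at equal culture equivalents within the linear range, the background-corrected ratio should be fair.

What would I see if the hormone were really all in inclusion bodies? These are dense, withstand 0.1% Triton and sediment well in 20 minutes at 10,000 g, so the band would be in the pellet. Small aggregates can stay suspended, but they would have to make up a third of the supernatant band to erase the majority, and nothing here suggests that. Incomplete lysis would push the other way, understating solubility.

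I also wonder whether the tag changes the behaviour. It could somewhat, although a short His6/thrombin extension is not a solubilising partner like maltose-binding protein. More importantly, the tagged protein is what you are preparing, so even a large tag effect would leave this conclusion intact.

I would write: "After induction with 1 mM IPTG for 16 h at 16°C in BL21(DE3), His6-tagged human growth hormone was predominantly soluble, with approximately 75% recovered in the 10,000 g supernatant in lysis buffer containing 0.1% Triton X-100 (Coomassie densitometry, three independent colonies)." Folding and activity are separate measurements, but this result justifies purifying from the supernatant.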